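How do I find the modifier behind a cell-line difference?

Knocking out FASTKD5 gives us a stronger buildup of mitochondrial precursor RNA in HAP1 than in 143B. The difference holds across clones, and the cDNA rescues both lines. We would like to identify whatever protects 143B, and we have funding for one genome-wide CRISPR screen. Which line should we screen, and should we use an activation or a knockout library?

Before paying for either library, find out whether your two knockouts are missing the same proteins. 143B expresses FASTKD2, whereas parental HAP1 sometimes does not. You could be comparing the loss of one family member with the loss of two, and a knockout library cannot detect the role of a gene that is already silent. Consistent clones and rescue do not exclude this, as they inherit the parent's background.

Evidence from different groups is mixed, so examine your own parents side by side. Measure all six FASTK members by RT-PCR, and immunoblot whole cells and enriched mitochondria with a mitochondrial loading control. Then blot both sets of clones and rescues for gains and losses. Add MRPP1 and ELAC2, which, like FASTKD3, can decline without FASTKD5.

If your HAP1 lacks FASTKD2, introduce it or empty vector into both parent and knockout. A narrower gap between them with FASTKD2 supports compensation. Whether its absence affects this phenotype is untested, so do not assume it is your modifier. Design the screen around whatever difference remains.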